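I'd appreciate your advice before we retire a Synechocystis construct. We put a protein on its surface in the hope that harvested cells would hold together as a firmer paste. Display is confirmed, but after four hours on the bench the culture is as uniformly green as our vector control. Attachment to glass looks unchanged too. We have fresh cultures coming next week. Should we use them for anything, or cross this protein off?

Keep it until you have watched its pellets disperse. Cells in a paste are pressed together, and neither standing cultures nor attachment to glass tests what happens after such contact.

Dilute actively growing cultures to the same turbidity, using OD730 to avoid pigment absorption. Centrifuge 5 mL portions in identical 15 mL tubes at about 3,200 × g for 5 minutes at 4 °C. Above all, leave each pellet unbroken beneath its liquid. Roll at 33 rpm at room temperature and sample from the top at 0, 30, 45, 60, 90 and 120 minutes. These conditions rest on sparse evidence from another organism, so alter the spin and times until the control greens its liquid gradually.

Compare areas under the OD curves from three or more independent runs, and resuspend at the end to check that total biomass matches. A lower area would justify pursuing the construct, although packing or tube adhesion could play a part. Cross it off only if the confidence interval for the difference sits within limits you agreed beforehand.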